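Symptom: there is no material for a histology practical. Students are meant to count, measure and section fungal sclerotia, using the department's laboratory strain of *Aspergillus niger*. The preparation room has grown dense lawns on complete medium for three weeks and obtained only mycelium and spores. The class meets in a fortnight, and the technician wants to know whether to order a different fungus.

Try your current strain on inducing plates first. It rarely makes sclerotia on routine media, so further waiting is unlikely to help. Prepare malt extract agar with 10 mL Triton X-100 per litre (1% v/v), and spread just 25–100 conidia on each 9 cm plate. After six days at 30°C, look around the colony edges, where sclerotia can be plentiful. The base matters, because the detergent does not induce them on complete or minimal medium. Yield varies between strains and batches, so pour a pilot set now to judge how many plates the class needs.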